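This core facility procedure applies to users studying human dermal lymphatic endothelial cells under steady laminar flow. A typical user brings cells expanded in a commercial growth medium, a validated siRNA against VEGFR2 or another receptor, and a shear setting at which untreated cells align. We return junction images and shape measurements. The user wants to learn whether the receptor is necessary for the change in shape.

Each outline records how a cell remodeled under both force and the surrounding fluid, so a single perfusate can hide a requirement. In HUVECs, VEGFR2 loss reduces alignment and elongation in plain or growth-supplemented M199 containing serum, but spares both in EBM-2 with 2% serum. This is sparsely documented and unestablished in lymphatic cells, so begin with a pilot.

1. Check monolayer survival in both bases at 2% serum, because detachment distorts shape.
2. Assign control and depleted cells to each base four hours before flow. Keep donor and shear identical so that neither mimics a medium effect.
3. Include Tie-2 depletion as a provisional positive control, since HUVECs require it in both bases.
4. Fit ellipses to more than 500 cells over at least five fields. Summarize major/minor axis ratios and parallel and perpendicular fractions by channel, because neighboring cells are not independent.
5. Test the interaction of base and depletion, which asks directly whether the requirement changes.
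6. Do not substitute a phosphorylation blot, because HUVEC VEGFR2 responds to shear even when alignment does not need it.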